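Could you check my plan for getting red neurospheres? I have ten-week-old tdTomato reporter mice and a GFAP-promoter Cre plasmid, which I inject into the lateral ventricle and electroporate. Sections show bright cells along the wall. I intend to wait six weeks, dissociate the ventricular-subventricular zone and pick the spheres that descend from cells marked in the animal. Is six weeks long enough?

Adult ventricular electroporation mostly labels the ependymal layer and essentially misses the sphere-forming lineage, even with a GFAP promoter. Waiting six or eight weeks will not fix that. Expect a few red neurons in vivo, but in culture only transient red clusters of 5-10 cells among unlabeled spheres.

Instead, give tamoxifen to GFAP-CreERT2 mice carrying your reporter, accepting that deeper astrocytes also recombine. Count only full-sized red spheres, and passage them to confirm self-renewal. The evidence is limited, so pilot about three mice per method before committing your colony.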